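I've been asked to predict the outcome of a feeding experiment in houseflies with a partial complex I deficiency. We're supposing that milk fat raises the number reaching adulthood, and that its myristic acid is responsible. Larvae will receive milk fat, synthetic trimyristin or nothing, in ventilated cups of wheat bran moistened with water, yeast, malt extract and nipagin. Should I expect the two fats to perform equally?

Before writing yes, I notice that I'm putting damaged animals on a medium designed for healthy ones. An ingredient that normal animals shrug off may use up what little reserve these have. Any treatment with a minor cost then pays heavily for it, while a gentler treatment escapes. Having that ingredient in every cup wouldn't make the comparison fair.

Going through the recipe, I stop at nipagin, since it can be a mitochondrial toxicant. If trimyristin is a little harder on larvae than milk fat is, it could trail behind, or even look no better than nothing. We would then discard a correct idea about myristic acid. I'm extrapolating from survival in one fruit fly mutant, though, and the stacking of stresses hasn't been established even in that animal.

My forecast will say that equal performance isn't assured, because nipagin can obscure a purified supplement's benefit in animals with faulty mitochondria despite good rescue by the natural source. To settle it for houseflies, I'll duplicate all three diets without nipagin and rear wild-type larvae on the whole set too. That makes twelve conditions, each starting with five cups of 25 newly hatched larvae, on fresh bran that I'll inspect for mould. If omission lifts every mutant group equally, the preservative is harmful but doesn't explain a gap between the fats. If it clearly widens trimyristin's lead over the unsupplemented cups, I have masking, and I'll judge the fat on nipagin-free bran.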